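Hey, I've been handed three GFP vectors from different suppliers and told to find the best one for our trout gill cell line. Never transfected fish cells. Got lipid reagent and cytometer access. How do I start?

Start by comparing the maps, because a brighter GFP variant lifts more cells above background and can win without being the better vector for your gene. If the GFPs differ, even as close relatives, clone one identical reporter into all three before ranking them. Prepare all three endotoxin-free.

Optimize with one vector in 24-well plates at about 80% confluence, using 0.5 µg DNA with 1, 1.5 or 2 µL lipid. Make complexes serum-free and keep the cells in their usual conditions, typically L-15 at 18 to 20°C without CO2. Expression is slow in the cold, so check on days 2, 4 and 7.

Then compare all three in triplicate on three occasions, recording percent positive, brightness and viability. Gate on lipid-only cells.

Low percentages are common in trout lines. If everything stays below about 5%, try electroporation before rejecting the vectors.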